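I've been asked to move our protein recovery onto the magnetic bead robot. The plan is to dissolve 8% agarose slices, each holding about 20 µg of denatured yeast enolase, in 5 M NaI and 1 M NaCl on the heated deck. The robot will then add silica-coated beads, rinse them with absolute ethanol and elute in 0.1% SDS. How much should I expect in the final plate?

What catches my eye is the order of events: a hot incubation, then adsorption, then a release that everyone takes for granted. Molecules altered in the first step can be collected perfectly well in the second and refuse the third. Seeing them vanish from the liquid tells me only that they were collected.

On silica spin columns, protein from agarose melted this way binds well but comes off poorly, possibly because it oxidises and crosslinks while hot. Beads are a different format, so I can only suspect the same, but the melt and the surface chemistry are much alike. My guess is a depleted supernatant and a weak eluate, with our enolase going into the bin on the beads. We would probably blame the robot's mixing.

What helps on columns is a thiol present before the heat goes on, whereas one supplied only at elution leaves recovery poor. So I'll have the robot dispense fresh DTT to 1% with the salts, and heat just long enough to dissolve the gel. For the first run I'll process equal known loads with and without it, and compare equal proportions of input, desalted supernatant, rinse and eluate by SDS-PAGE. If I'm right, the supernatants should look alike and the eluate should be stronger where DTT went in before melting.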